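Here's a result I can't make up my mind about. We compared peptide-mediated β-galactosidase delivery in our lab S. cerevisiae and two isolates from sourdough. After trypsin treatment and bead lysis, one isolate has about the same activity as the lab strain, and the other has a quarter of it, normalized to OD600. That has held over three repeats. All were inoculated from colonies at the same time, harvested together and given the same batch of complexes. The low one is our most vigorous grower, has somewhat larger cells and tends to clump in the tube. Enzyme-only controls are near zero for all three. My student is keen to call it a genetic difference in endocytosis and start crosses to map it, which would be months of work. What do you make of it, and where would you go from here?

I'd suspect growth phase first, and hold off on crosses. Your fastest grower may be running out of glucose at harvest, when walls become less permeable and harder to break. Three repeats would reproduce that faithfully. Clumping comes next, since it shields cells from complexes and, along with cell size, distorts OD600.

I'd spend a week on the following:

1. Dilute overnight cultures and harvest each at OD600 0.5 after at least three doublings. Include a late harvest of each strain. If the gap follows culture age, you have your explanation.
2. Disperse all three with 10 to 20 mM EDTA, then wash into delivery buffer. Check by microscope, and sonicate briefly if clusters remain.
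3. Check bead breakage and normalize to lysate protein. Spike known enzyme into untreated lysates too, adding protease inhibitors if recovery is low.
4. If the gap survives, compare FM4-64 internalization and Lucifer yellow uptake. Normal uptake would point towards wall binding, permeability or cargo degradation instead of general endocytosis.

If delivery stays severalfold lower under matched conditions, it's worth mapping, whatever the mechanism. Have your student check species, ploidy and spore viability first, because sourdough yeasts aren't always S. cerevisiae, and those that are can be polyploid and difficult to cross.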